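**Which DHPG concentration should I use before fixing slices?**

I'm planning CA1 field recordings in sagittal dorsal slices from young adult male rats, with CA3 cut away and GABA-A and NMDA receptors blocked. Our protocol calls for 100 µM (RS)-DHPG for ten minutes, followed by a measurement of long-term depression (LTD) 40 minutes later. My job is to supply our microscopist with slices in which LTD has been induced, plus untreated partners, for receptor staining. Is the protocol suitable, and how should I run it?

Yes, use 100 µM as written.

That concentration causes trouble when someone wants the maximum LTD a slice can express. In your preparation it gives about half the maximum, so it understates capacity, and differences between groups can come from drug sensitivity as well as capacity. Those questions need a concentration–response curve. Your microscopist needs slices that have undergone LTD, and the customary treatment supplies them.

I would run it like this:

1. Cut treated and untreated slices in the same plane and from the same dorsal level. The size of LTD depends on the preparation, so partners should be alike in both respects.
2. Remove CA3 and use the same blockers for both sets, leaving DHPG as the only difference between them.
3. Once responses are steady, stimulate at strengths from one to ten times threshold. Plot field EPSP slope against fibre volley amplitude and take the gradient. This relates the synaptic response to the amount of input you recruited.
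4. Apply freshly prepared 100 µM DHPG in saline for ten minutes, then wash it out. Give each partner the same solution changes without the drug.
5. Repeat the stimulus series 40 minutes after treatment, and at the corresponding time in the partner.
6. Calculate LTD (%) = 100 × (1 − gradient after / gradient before). The untreated slices show how much change comes from time in the chamber alone.

Fix both sets at the same interval after their last recording, and hand them over with their LTD values and the induction conditions of 100 µM for ten minutes.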